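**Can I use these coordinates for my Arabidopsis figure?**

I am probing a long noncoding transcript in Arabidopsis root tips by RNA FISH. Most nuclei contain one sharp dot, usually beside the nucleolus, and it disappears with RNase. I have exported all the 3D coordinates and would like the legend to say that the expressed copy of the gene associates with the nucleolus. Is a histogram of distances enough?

**Best answer:** Your histogram would show only where the RNA sits. Transcripts can gather into one sharp dot far from their gene, and RNase would erase that dot too. Develop the RNA signal with tyramide so it survives denaturation, then hybridize a DNA probe for the locus in another colour. In nuclei showing both copies, measure the 3D distance from the dot to the closer one. If they consistently coincide within your resolution, plot that DNA signal's distance to the nucleolus. Otherwise, or until you have checked, write that allele position is undetermined.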